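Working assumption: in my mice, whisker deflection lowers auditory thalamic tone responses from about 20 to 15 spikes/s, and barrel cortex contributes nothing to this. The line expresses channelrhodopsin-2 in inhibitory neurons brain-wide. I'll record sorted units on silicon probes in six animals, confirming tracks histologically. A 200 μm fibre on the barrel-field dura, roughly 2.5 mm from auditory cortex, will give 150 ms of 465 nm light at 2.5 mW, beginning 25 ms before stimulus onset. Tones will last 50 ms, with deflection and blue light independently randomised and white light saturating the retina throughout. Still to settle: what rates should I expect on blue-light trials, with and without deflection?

Expression is brain-wide, so light spread determines what gets silenced. Reaching auditory cortex could remove corticothalamic drive and shift the tone baseline. However, blue light fades steeply within the first millimetre of tissue, and suppression at 2.5 mW should extend roughly 1–1.5 mm sideways, short of auditory cortex at 2.5 mm. The reticular nucleus and auditory thalamus lie too deep for appreciable direct activation, and the white light masks the flash. Silencing should therefore stay local while covering the whole tone.

If barrel cortex contributes nothing, expect about 20 spikes/s without deflection and 15 spikes/s with it on blue-light trials, the same 25% suppression as with the light off.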